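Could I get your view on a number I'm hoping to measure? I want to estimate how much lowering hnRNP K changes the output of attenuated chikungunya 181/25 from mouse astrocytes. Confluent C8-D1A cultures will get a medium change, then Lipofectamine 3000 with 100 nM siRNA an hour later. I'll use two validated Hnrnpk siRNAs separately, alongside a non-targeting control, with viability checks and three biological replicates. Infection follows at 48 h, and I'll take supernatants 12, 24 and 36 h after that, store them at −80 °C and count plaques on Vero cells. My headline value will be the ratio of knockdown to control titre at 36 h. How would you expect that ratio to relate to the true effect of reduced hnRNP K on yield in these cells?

The ratio should be a fair estimate of what reduced hnRNP K does to yield. What could undo that is the knockdown wearing off, which would pull the ratio towards one. Your last harvest is 84 h after transfection, though, and silencing commonly lasts roughly four to seven days. It fades mainly as division dilutes the siRNA, and confluent astrocytes divide little. Protein recovery also lags behind the mRNA, and much of the virus counted at 36 h will have been made earlier. So the straightforward reading holds. If both siRNAs agree and viability matches the control, take the ratio as the effect of that degree of depletion, within ordinary plaque assay scatter.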